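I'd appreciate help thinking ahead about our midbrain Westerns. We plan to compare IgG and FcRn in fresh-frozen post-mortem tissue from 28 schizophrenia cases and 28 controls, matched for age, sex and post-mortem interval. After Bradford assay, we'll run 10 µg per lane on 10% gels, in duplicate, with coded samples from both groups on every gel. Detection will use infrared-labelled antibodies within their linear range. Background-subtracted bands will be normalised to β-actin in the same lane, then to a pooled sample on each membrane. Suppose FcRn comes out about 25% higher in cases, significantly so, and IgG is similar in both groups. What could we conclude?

Your design deals with the main ways a Western comparison goes wrong. Both groups appear on every gel, the pooled sample links the membranes, detection is linear, and matching covers age, sex and post-mortem interval. With each donor's duplicates averaged, 28 per group is a reasonable basis for detecting a 25% difference.

Since each result is a ratio, it is worth asking whether lower β-actin in cases could produce the FcRn increase. Actin would have to be about 20% lower on average, per microgram of total protein, across the cases. That would be a large shift for an abundant structural protein found in every cell type in matched tissue. It would also inflate IgG by the same 25%, because IgG is divided by actin too. For IgG to look unchanged, it would have to have fallen by almost exactly as much as actin. That coincidence is much less likely than a real rise in FcRn. You have also loaded equal protein by Bradford, so the actin intensities you are already collecting would display a shift of that size. I would accept the normalisation.

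For IgG, the confidence interval will tell you how large a difference remains compatible with the data. Both measurements describe whole homogenate, so they combine vessels and parenchyma, and they measure abundance without measuring transport. As with any case-control comparison of this kind, the finding is an association with the diagnosis.

You could conclude that FcRn protein is about 25% more abundant in the midbrain of schizophrenia cases than in matched controls, with no detectable difference in total tissue IgG. Report both estimates with their confidence intervals: the increase in the receptor is not accompanied by an evident overall accumulation of IgG.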